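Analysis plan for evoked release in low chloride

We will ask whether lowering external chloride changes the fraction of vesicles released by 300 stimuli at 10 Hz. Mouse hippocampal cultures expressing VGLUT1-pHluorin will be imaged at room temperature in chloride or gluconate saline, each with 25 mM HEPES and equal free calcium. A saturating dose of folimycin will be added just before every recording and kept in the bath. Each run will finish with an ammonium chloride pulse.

The primary outcome will be the stimulus-evoked rise as a fraction of the total vesicular signal.

Gluconate with 20–25 mM HEPES leaves recycled glutamatergic vesicles incompletely reacidified. Studies of fluorescence recovery therefore need additional comparisons in 5 mM HEPES and in methanesulfonate. Here, folimycin blocks the proton pump in every condition. Retrieved vesicles stay bright in both salines, and there is no reacidification for the buffer to limit.

For each bouton, we will subtract resting fluorescence and correct for drift using unstimulated recordings in folimycin. We will calculate the released fraction as the rise at the end of the train divided by the rise in ammonium chloride, both measured from rest. The initial slope of the normalised trace will estimate the rate of exocytosis. Boutons will be averaged within coverslips, and the salines compared with culture preparation as a blocking factor. Differences will be reported with confidence intervals.

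We will proceed with the two planned salines in matched 25 mM HEPES, without an extra buffer condition.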